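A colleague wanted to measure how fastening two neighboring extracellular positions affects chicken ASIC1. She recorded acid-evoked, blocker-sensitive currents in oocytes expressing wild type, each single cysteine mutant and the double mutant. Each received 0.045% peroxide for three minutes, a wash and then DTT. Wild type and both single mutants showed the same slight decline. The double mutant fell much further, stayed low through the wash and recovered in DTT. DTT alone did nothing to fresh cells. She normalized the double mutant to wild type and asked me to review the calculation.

Her calculation is appropriate. Normalizing to wild type overstates a crosslink's effect when peroxide also inhibits through one engineered cysteine acting alone. That problem shows itself as a single mutant losing more current than wild type, with the extra loss resisting DTT. A brief pulse of dilute copper can then give a cleaner estimate.

Here, both single mutants tracked wild type, so neither cysteine adds any appreciable peroxide sensitivity of its own. Wild type already represents what the double mutant would do without a link, and she has no reason to change oxidants.

She should keep calculating R as blocker-sensitive current after peroxide divided by that before, and report inhibition as 1 − R_double / R_wildtype. Persistence through the wash and recovery in DTT support a link, while the lack of response to DTT alone gives no sign that the pair was bonded beforehand.

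The legend should describe the value as a reduction in whole-cell current, because the effect on each channel also depends on what fraction became linked. With the single mutants displayed alongside, the result can go into the manuscript as calculated.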